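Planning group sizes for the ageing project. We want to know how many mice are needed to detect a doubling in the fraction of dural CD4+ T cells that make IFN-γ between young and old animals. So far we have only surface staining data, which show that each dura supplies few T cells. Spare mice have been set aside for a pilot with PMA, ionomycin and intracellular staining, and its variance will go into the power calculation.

1. Stimulate each pilot dura whole, before any digestion. Stimulating a digested suspension reportedly leaves substantially fewer cells alive, which would inflate the variance and the number of mice you request.
2. Incubate for 4 hours at 37°C in 5% CO₂ in RPMI with 10% serum, 10 mM HEPES, 20 ng/mL PMA and 1 µg/mL ionomycin. Include brefeldin A to retain cytokines.
3. Only then release the cells, using 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C. Filter, wash and stain, including a viability dye.
4. Calculate each mouse's counting error as √(p(1−p)/n), where p is the positive fraction and n is the live CD4+ count. This shows how much scatter comes from scarce cells alone.
5. Try both orders on a few matched duras, comparing viability, live counts and cytokine signal, because the advantage rests on one laboratory's unquantified observation.
6. Base the power calculation on the procedure you will actually use, since changing it can change the variance.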